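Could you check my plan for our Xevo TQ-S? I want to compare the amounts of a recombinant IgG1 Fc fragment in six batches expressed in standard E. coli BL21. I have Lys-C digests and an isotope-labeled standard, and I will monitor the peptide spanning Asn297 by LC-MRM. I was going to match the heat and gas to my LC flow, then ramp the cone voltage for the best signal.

Your plan is fine. That peptide needs extra care when it carries glycans, because spraying and drying can remove sugars without any sign in a cone ramp. In that case, you would adjust desolvation temperature, gas and capillary voltage jointly while tracking the loss. Standard BL21 does not N-glycosylate Fc, however, so your peptide has no glycan to shed. Use the normal heat and gas for your flow, tune cone voltage and collision energy for strong backbone transitions, and quantify each batch from its calibrated ratio to the labeled standard.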